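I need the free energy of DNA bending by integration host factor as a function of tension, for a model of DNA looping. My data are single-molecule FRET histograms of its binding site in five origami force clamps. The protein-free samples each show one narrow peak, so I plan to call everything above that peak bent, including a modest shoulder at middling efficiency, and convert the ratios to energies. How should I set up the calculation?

Before calculating energies, measure the identical labelled site with protein but without origami, under matched conditions. Your shoulder could require both carrier and protein, so clean blanks cannot validate it. Counting background as bent matters most where bending is rare, flattening the force dependence.

If the shoulder is missing there but persists on origami across sequences, proteins and forces, including zero, model it as a fixed-area Gaussian. Then use only the assigned peak areas in ΔG = −RT ln(A_bent/A_unbent), an apparent energy at your protein concentration. A shoulder that appears without origami or follows force needs explaining, not fixing.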